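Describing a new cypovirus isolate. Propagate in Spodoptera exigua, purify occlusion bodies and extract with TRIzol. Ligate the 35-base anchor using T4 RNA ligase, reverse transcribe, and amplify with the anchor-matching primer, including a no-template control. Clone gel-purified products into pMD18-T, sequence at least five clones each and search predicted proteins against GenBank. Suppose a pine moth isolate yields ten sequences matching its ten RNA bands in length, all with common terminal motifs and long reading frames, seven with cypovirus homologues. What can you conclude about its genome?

Let's start with the three sequences lacking homologues. Could they be artefacts or stray RNA from the occlusion bodies? Anchor ligation isn't virus-specific, and the no-template control only checks reagents. But each impostor would have to match a band visible before amplification, carry a long reading frame and share the other segments' termini. Provided those motifs lie inside the anchor sequence, that is very unlikely. Divergent cypovirus proteins can easily escape a database search.

Next, we compare sequence lengths with gel mobility. Double-stranded RNA runs somewhat differently from DNA markers, so the sizes may be approximate, but that error wouldn't manufacture ten matches with common ends.

Finally, we have changed hosts, and Spodoptera could carry its own cypovirus. A mixture would usually give extra bands or two sets of termini. Complete replacement would escape that check, but nothing suggests it, and comparing the original pine moth material would confirm provenance.

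We can conclude that the propagated isolate has a ten-segment genome typical of a cypovirus, and that we have very probably sequenced every segment in full. Seven encode recognisable cypovirus proteins, and three are credible viral segments encoding divergent or novel proteins of unknown function.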